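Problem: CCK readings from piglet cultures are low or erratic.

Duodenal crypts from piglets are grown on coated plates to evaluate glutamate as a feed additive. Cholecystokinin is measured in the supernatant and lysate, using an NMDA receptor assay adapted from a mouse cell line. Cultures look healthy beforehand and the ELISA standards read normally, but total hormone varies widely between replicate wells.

Check whether the assay buffer omits Mg²⁺ to relieve NMDA receptor block. Cell lines such as GLUTag withstand this, yet plated crypts can rapidly lose their grip, even in calcium-containing solutions. Restore 1.2 mM MgCl₂ to rinses and incubations, and rerun affected plates, since lost cells reduce totals and can inflate percentage release. Support for this cause is informal and may not carry over to pigs, so photograph the same fields before and after processing with and without magnesium. Stimulate with less only once a full-length pilot confirms that the crypts remain anchored.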